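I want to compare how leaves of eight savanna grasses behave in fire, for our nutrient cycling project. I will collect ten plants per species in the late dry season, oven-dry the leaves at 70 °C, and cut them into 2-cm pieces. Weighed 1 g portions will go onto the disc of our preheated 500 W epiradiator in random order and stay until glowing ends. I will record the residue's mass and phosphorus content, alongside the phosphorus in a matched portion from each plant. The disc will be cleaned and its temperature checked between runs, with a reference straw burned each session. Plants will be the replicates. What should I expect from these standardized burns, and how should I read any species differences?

Dry, chopped grass should ignite quickly, flame briefly and glow down to a small residue enriched in phosphorus. Random order, temperature checks and the reference straw should keep drift from posing as a species effect, and cleaning deals with carryover.

The preparation does more than standardize, though. Drying removes moisture differences, which may matter little in leaves already cured by the late dry season. Cutting and piling them also removes the tussock structure that governs airflow and heating in a real fire. Then the disc, having lit the sample, keeps heating it, so char that would cool and survive behind a passing flame continues to burn. By waiting until glowing ends, I will probably take all eight species close to mineral ash. Residue mass would then mostly reflect mineral content, especially silica, and I could mistake a silica-rich grass for one that burns incompletely.

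That same silica dilutes the phosphorus, so residue concentration alone would mislead me. My matched portions solve this, because I can divide the total phosphorus in the residue by the total in the starting gram. I expect most to remain, though I am less sure how hot the glowing pile will get. Any shortfall could be vapour, lofted ash or material stuck to the disc. Heated silica may also trap phosphorus against a mild digestion, creating an apparent loss that varies by species and that the straw would not expose.

I will keep the burns as planned and use a total digestion that dissolves silica for both leaves and residues. I will read species differences as differences in ash yield and phosphorus recovery under near-complete combustion, with plants as replicates. They will not rank field flammability or tell me how much phosphorus stays on a burned plot.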